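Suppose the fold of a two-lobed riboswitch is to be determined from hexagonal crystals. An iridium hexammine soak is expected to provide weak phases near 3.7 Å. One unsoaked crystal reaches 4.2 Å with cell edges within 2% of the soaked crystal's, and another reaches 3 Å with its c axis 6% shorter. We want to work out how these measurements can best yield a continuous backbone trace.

Diffraction samples a molecule's Fourier transform at points fixed by the lattice. An isomorphous crystal repeats those samples and adds little phase information. A different cell supplies new samples, so requiring the same density in both crystals constrains the phases. This is cross-crystal averaging, and it needs a non-isomorphous partner.

It does not follow that a larger difference or sharper data must help more. For a two-domain protein in cubic crystals, a low-resolution partner 1–2% off in edge improves a weak map, whereas a sharper one about 6% shorter reportedly gives uninterpretable density. The 4.2 Å crystal is thus the first candidate, given high multiplicity and strong outer-shell I/σ.

Extending this to hexagonal RNA crystals is a conjecture, so hold mask and protocol constant and compare backbone connectivity with each partner and with none. If neither improves on none, recheck indexing, hand, mask and iridium phases. Otherwise take the better map.

Finally, molecular replacement finds each piece's position without an assumed operator. If the close partner wins, search the 3 Å data with each lobe's averaged density separately, and trace the RNA there.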